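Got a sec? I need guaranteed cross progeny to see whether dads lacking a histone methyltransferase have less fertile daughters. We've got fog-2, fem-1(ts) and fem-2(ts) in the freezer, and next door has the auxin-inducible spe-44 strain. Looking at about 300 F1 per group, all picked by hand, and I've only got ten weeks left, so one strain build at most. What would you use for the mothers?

If the dads lack H3K27me3, request or build mes-3(bn35)/hT2-GFP; fem-2(b245ts). The daughters' sterility appears to need mothers that are both mes-3/+ and fem-2(ts), so fog-2 could give a false negative. Shift L4s from 15 to 24 °C and use their GFP-positive daughters as mothers. Raise fathers from that stock at 15 °C, comparing GFP-negative males with heterozygous brothers. Trust a negative from another design only if this cross works alongside it.

For other marks, where that background may not help, use fog-2. The females never make sperm, there's no build, and the daughters are self-fertile.

1. Thaw now, allowing about two weeks to recover and expand. Maintain fog-2 by mating.
2. Pick L4 females and hold them overnight without males. Discard any plate with embryos, which mean mating with brothers or selfing.
3. Set up 15 to 20 crosses per group, each with one female and three mutant or matched control males. Mate and rear at 15 °C for fem-2, or 20 °C for fog-2.
4. Single L4 daughters evenly across crosses, over three rounds. Score all 300 blind for sterility and count full broods for about 30 per group, treating each cross as the replicate. Report maternal genotype and temperatures.

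The daughters also inherit the methyltransferase mutation. To separate dosage from a paternal effect, include heterozygous fathers if the gene is autosomal, and compare daughters of the same genotype.

In place of fog-2, spe-44 lets you maintain mothers by selfing, but it requires auxin and unmated controls, and passes its transgenes to the daughters. I'd use fem-1 only if the fog-2 thaw fails, since it needs 25 °C, which can itself affect fertility.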